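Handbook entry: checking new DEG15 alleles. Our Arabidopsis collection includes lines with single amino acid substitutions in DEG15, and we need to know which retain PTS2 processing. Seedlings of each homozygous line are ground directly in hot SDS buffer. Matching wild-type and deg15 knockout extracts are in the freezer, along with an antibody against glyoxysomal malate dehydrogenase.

1. Use malate dehydrogenase as the reporter. It misleads in test-tube digests, where general proteases also produce its mature form. Here cleavage took place in living seedlings, where it depends on DEG15.
2. Immunoblot equal amounts of each extract beside wild type and knockout, because these mark the mature and precursor positions.
3. Score mature protein as retained processing, and precursor accumulation as impaired processing. The blot reflects DEG15's work inside the peroxisome, so no additional substrate is needed to make this call.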